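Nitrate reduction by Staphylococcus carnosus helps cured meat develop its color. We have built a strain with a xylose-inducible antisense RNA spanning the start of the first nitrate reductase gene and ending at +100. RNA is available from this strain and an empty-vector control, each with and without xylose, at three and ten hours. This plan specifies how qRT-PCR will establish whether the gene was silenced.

**Primary outcome.** Silencing will be judged with primers on opposite sides of the antisense endpoint, near +30 and +175. Two inner primers would pick up antisense and plasmid. Two downstream primers could miss silencing, because cleavage may remove the bound segment and spare everything after it.

**Supporting measurements.** The same DNase-treated, randomly primed material will be assayed at +250 to +370, in each remaining operon gene, and from transcribed vector into the antisense insert.

**Calculation.** Each amplicon and time receives its own fraction remaining, 2^(−ΔΔCt), where ΔΔCt is target-minus-reference Ct with xylose minus that without.

**Validity.** The primary pair must show neither meaningful amplification of pure plasmid nor a xylose response in the control strain. A 1:1 induced and uninduced RNA mixture must read midway on a linear scale.

**Interpretation.** An isolated primary decrease counts as local knockdown, and wider decreases may implicate later genes. No decrease despite antisense expression triggers an activity assay. Downstream sparing is thinly documented and experience varies, so the analyst must verify it by comparing amplicons.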